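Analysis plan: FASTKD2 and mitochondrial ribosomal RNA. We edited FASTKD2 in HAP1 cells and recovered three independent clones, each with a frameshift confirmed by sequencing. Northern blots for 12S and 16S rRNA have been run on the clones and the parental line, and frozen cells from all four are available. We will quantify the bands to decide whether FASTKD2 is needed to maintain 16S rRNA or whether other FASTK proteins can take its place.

These data arise from comparing edited cells with their parent, so they reveal a protein's role only if the parent made it. Wild-type HAP1 can lack detectable FASTKD2 mRNA and protein. In such a stock, all three frameshifts would remove nothing, and the gene would look dispensable. Results differ between laboratories, so we will test our own cells first.

1. We will measure all six FASTK members in the parent by RT-PCR and immunoblot, beside expressing controls such as 143B for FASTKD2. Blots will include whole-cell lysate, enriched mitochondria and a mitochondrial loading control.
2. If FASTKD2 appears only in the control, we will repeat the knockout in an expressing line, or compare HAP1 given FASTKD2 with HAP1 given empty vector.
3. If a paralog is absent, we will report this and limit compensation claims to expressed members.
4. We will blot the family again in each clone, because losing one member can lower or raise another.

The ordinary single-knockout interpretation will apply if the parent expresses all six and the other five remain unchanged.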